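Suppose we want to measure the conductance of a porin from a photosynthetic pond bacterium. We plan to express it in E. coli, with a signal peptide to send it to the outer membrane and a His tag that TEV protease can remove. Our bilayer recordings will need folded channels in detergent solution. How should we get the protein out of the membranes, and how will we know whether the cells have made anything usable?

The usual approach is to dissolve the inner membrane with sarkosyl, extract the remaining pellet with a second detergent, and call whatever stays behind misfolded. The flaw is that a usable preparation can fail this test.

Campylobacter jejuni's major outer membrane protein, MOMP, shows how. When made in E. coli, it stays insoluble in SB3-14, LDAO and octyl-POE after sarkosyl. Yet 1% SB3-14 or 5% Elugent extracts it much better from untreated total membranes, and the Elugent preparation contains folded trimers with native conductance.

That behaviour is unproven for our pond porin, but it tells us where to start. Homogenise total membranes in 20 mM Tris-HCl pH 8.0, 150 mM NaCl and 5% Elugent, which is compatible with our TEV step. Rotate overnight at 4 °C and spin at 100,000 × g for an hour. Blot equal shares of supernatant and pellet to check recovery, remembering that solubility alone does not prove folding. Then purify the soluble protein and take it to the bilayer.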